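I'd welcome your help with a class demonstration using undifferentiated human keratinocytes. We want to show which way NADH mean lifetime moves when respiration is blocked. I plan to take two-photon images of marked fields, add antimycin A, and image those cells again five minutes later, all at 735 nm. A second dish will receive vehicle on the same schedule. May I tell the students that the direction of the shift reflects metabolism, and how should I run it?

Yes, you may. Keratinocyte lifetimes mislead when excitation differs between measurements, since the mean increases by about half across 725–810 nm. Comparisons across cell types or long treatments also need care, because keratin, a probable source of slow fluorescence, may differ in amount.

You are comparing each cell with itself five minutes later at one short wavelength. The excitation is unchanged and keratin abundance barely moves in that time, so neither can account for the shift. You need no extra wavelengths or fibroblast dish.

Let both dishes settle at a stable temperature, and choose a power low enough that repeated baseline images agree. Add the inhibitor or an equal volume of vehicle without moving the dish, then reimage with identical settings. Fit two exponentials as usual and calculate the mean as (a1τ1 + a2τ2)/(a1 + a2), where each a is an amplitude and each τ its lifetime. Subtract each cell's starting value from its final one, compare those changes with the vehicle dish, and present the direction as the metabolic response to blocked respiration.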